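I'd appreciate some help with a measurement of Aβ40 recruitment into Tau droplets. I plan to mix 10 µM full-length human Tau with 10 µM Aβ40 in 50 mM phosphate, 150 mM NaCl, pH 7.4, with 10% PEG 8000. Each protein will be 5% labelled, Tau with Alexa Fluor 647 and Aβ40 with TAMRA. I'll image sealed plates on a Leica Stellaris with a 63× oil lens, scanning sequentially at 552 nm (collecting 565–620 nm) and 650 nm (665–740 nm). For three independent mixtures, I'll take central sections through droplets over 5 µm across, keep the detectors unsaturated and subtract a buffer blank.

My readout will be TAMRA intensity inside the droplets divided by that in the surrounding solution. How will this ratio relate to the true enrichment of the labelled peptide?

With unsaturated detectors and the blank subtracted, TAMRA intensity should be proportional to the local concentration of labelled peptide. The droplets will be rich in Tau, so it is worth asking whether Alexa Fluor 647 could contribute to the TAMRA channel and mimic recruitment. The 552 nm line does excite it weakly, but its emission peaks near 670 nm and is negligible at 565–620 nm. Sequential scanning also means that the 650 nm laser is off while you collect TAMRA. Leakage will therefore not meaningfully raise your ratio.

The rest of the design suits the measurement. Droplets over 5 µm across are several times thicker than a confocal section, which is roughly 1 µm or less with this lens, so their centres are sampled with little contribution from the surrounding solution. Labelling only 5% of each protein keeps the dyes far apart on average, limiting self-quenching and energy transfer. Use the droplet interiors, away from the rims, and nearby solution in the same plane, then summarise each of the three mixtures separately.

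Your ratio should be a good estimate of the labelled peptide's true enrichment, on the usual assumption that TAMRA is similarly bright in both phases. A ratio of 5 would mean that TAMRA-Aβ40 is about five times as concentrated inside the droplets as outside, while a ratio near 1 would mean no preferential recruitment.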